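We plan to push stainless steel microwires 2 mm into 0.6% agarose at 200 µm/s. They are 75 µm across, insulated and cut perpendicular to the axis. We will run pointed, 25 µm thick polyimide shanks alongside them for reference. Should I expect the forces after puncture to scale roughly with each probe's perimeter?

Scaling by size assumes that both objects make their way through the material in the same manner. A change of leading edge can alter how a solid fails, so that it is crushed ahead of one object and neatly split by another. Perimeter says something about rubbing, but misses that switch.

Your wires meet the gel with a flat face, so I suspect that scaling up from the shanks will underestimate their force. You might then mistake the excess for sticky insulation.

In short insertions, pointed, thin polyimide can run a straight crack with hardly any rise in force. Blunt polyimide can produce conical cracks and compressed gel, making the rise tens of times steeper. Evidence for similar behaviour in wires is preliminary, and laboratories disagree even about sharp probes, whose force sometimes climbs severalfold at depth. Friction could be responsible, since lubrication can cut a probe's peak force about eightfold.

Check in your own gel with full-depth pilots, leaving generous load cell headroom. Film both probes with DiI, 2 mg/mL in ethanol, to reveal the cracks, then compare bare and lubricated runs. Image the lubricated ones too, because a fall in force could also come from a changed crack.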